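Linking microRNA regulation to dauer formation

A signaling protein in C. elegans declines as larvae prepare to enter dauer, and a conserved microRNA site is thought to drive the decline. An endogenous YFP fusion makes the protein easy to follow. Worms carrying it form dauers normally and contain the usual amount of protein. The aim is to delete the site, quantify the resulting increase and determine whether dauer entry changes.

Introduce the identical deletion separately into YFP and untagged worms, retaining both parents as controls. Quantify the increase from fluorescence in the tagged pair, but decide whether dauer entry changes from the untagged pair, assaying all four strains together. Using the fusion alone can miss a real effect: a tag may leave development and abundance normal while reducing activity enough to make overexpression harmless. Suspect this when mRNA changes similarly in both mutants but the tagged one has the weaker phenotype. How commonly tags do this is unknown, so check each fusion.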